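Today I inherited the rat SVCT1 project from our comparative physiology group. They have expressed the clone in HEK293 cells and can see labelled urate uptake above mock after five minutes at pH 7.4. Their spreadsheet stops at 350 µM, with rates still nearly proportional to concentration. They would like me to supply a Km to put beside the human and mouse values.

What stands out is the lack of bending at 350 µM. I probably need millimolar urate, which will be hard to dissolve without going alkaline.

I could talk myself out of pH 10 by counting half the urate as unavailable dianion and deducting more for unhappy cells. But that arithmetic fails for human and mouse SVCT1, which keep roughly full urate uptake over five minutes. That evidence is slim and doesn't cover rat, so I'll test the clone directly.

I'll compare 10 µM label at pH 7.4 and pH 10 in Krebs–Ringer, matching sodium and using 20 mM CAPS for the latter. For each, I need mock-subtracted clearance, meaning cell counts/mg/min over medium counts/µL. I also need a linear time course, intact cells and a confidence interval on the clearance ratio.

If the ratio sits near one, I'll go up to 1.5 mM at pH 10, multiply clearances by concentration and fit v = Vmax × S/(Km + S). The group will get an explicitly alkaline Km, flagged if it approaches my upper limit. Otherwise, I'll give them neutral clearances.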